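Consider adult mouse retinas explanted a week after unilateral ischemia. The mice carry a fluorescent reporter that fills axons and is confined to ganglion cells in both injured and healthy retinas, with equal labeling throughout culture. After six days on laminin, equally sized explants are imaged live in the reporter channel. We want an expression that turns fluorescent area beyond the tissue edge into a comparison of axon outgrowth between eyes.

The label is confined to ganglion cells, which determines what the area contains. After background subtraction, measured area is M = A + G, where A is axonal area and G is additional area from labeled glia. Between eyes, ΔM = ΔA + ΔG.

With βIII-tubulin staining, ischemia can raise G because more glia migrate out and some express that protein. One must then count GFAP-negative axons. Here migrating glia carry no label, so G = 0 and ΔM = ΔA. Measure fluorescent area as usual, average within each retina, and subtract each mouse's control value from its ischemic value.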